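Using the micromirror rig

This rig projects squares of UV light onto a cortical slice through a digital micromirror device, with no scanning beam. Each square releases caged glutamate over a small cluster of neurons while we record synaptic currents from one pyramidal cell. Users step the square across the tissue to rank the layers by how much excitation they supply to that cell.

1. Plan to silence parvalbumin (PV) interneurons. Like a laser spot, each square fires them early, apparently suppressing excitatory spikes by different amounts in different layers. Voltage clamp cannot retrieve that input, and GABA-A antagonists cause epileptiform activity.
2. Deliver Cre-dependent eNpHR3.0 virus to PV-Cre mice 2–4 weeks earlier. Inspect the entire projected area for expression, because uncovered regions stay biased.
3. Flood the field with 593 nm light from 7 ms before each pattern until 60 ms after it. Set the brightness to abolish evoked PV spikes in cell-attached mode.
4. Run all patterns with and without yellow light, keeping UV pulses brief so that onsets remain interpretable.
5. Sum EPSCs starting at 3–25 ms to avoid direct responses, then subtract spontaneous rate × mean amplitude × 22 ms. Confirm that the event rate recovers within roughly 10 ms, as a longer rise suggests polysynaptic input.
6. Rank layers from the silenced data, which are still lower bounds. Report silenced-to-control ratios by layer, since the limited evidence comes from laser mapping and needs checking on this instrument.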